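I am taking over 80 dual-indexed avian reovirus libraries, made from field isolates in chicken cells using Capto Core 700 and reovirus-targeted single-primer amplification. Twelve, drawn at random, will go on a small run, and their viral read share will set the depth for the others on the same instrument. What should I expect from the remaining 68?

Reads straying between samples would be most people's concern, but the dual indexes let me filter out most of those. I am more interested in using one group to forecast another. Broth-based expectations badly undercount swimming bacteria in clear-looking agar, possibly because agar hides cells better.

That sort of bias needs a systematic difference between the groups. It arises when a culture-adapted reovirus, perhaps higher in titer, is the benchmark for field isolates, which typically give 1–5% viral reads unless host rRNA is depleted before reverse transcription.

My twelve are a random draw from the very collection I am predicting, so no such difference exists. I expect the rest to resemble them, probably at a few percent with wide scatter. I will size the run from their figures as planned, which at 2% means about 1.4 million 250-base reads each.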